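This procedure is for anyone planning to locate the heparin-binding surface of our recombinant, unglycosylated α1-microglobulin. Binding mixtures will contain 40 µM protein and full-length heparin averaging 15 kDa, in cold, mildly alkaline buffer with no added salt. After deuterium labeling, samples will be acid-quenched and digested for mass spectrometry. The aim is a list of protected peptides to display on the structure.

1. **Make the main sample at five proteins per chain.** This matters most. At 2:1, protection is widespread and coverage falls, especially in strongly protected regions. Equimolar heparin can ruin the map.
2. **Use 0.12 mg/mL heparin.** The dose is protein µM × chain kDa / (1000 × ratio), here 40 × 15 / 5000.
3. **Also prepare 0, 0.30 and 0.60 mg/mL.** Findings vary from lab to lab, and these free, 2:1 and 1:1 samples test the effect on our bench.
4. **Include 30-second labeling, in replicate.** At 5:1, expect uptake in the main regions to be down by about a third to a half.
5. **Give one control the 1:1 dose only at the quench.** If heparin interferes after labeling, this sample will deteriorate too, making removal before digestion worth a try.
6. **Compare coverage and uptake together.** Missing peptides can hide the site. Keep conventional ratios if 1:1 is well covered and locally protected, and otherwise collect the map at 5:1.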